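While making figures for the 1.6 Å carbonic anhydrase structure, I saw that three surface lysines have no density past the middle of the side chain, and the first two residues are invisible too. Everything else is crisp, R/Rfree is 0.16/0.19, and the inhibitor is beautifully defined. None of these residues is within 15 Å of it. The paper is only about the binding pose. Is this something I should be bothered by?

No, this is entirely normal, even at 1.6 Å. Surface lysines and chain termini are often too mobile to show up, and these are much too far from the inhibitor to affect your interpretation of the pose. Your R factors are just what you'd hope for.

All it needs is a little tidying before deposition:

- For the lysines, I'd keep the full side chains in common, clash-free rotamers and let the B factors rise. Truncating after the last visible atom is also accepted if that's your lab's habit, but keep them named as lysine. Avoid zero occupancies, which can mislead people using the model.
- Leave the first two residues out of the coordinates, but include them in the deposited sequence. They will be listed as unobserved automatically.
- Add a sentence to the methods, such as "The two N-terminal residues were not modelled, and three surface lysine side chains are partly disordered."

If you change any atoms, run a few final refinement cycles so that your statistics match the deposited file. If you're making an electrostatic surface figure, use complete lysines, since truncated ones can lose their charge in the calculation.

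Then carry on with the figures. The one reviewers will most want is an inhibitor omit map, typically mFo-DFc at 3σ, with the contour level stated in the legend.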